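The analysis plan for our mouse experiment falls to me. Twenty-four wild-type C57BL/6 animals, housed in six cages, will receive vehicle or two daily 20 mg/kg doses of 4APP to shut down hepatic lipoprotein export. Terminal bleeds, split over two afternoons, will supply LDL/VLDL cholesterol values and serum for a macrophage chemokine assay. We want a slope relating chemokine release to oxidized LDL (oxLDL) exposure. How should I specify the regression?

Cage and afternoon are easy to include, but the predictor needs thought. The only one on offer measures a starting material, and the slope is supposed to describe its derivative. Swapping one for the other assumes a fixed proportion between them. If treatment shifts that proportion, the error lines up with treatment group, and replication won't average it away.

Cholesterol would place my treated mice at about half the control exposure. Yet after this 4APP course, what LDL remains can be almost twice as oxidized. There is no established explanation, and the total is an inference, but 0.5 × 2 would put those mice right beside the controls. I would be fitting a flat line across an exposure range that doesn't exist, and reporting that oxLDL has no effect.

The predictor must be measured oxLDL per mL, with cholesterol serving only to show that the drug acted. That means amending the collection sheet now, to reserve plasma from each mouse in EDTA and antioxidants. We'll assay equal volumes for oxidized phospholipid with E06 and for the particle protein apoB, against native and oxidized LDL standards. E06/apoB gets its own panel, since it can climb while exposure stands still.

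Before fitting anything, I'll require a fall in oxLDL larger than a threshold based on assay precision and vehicle variability. Failing that, I'll report that depletion wasn't achieved and propose reducing oxidation too, using mice that lack the oxidase Nox2, with their own vehicle controls.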